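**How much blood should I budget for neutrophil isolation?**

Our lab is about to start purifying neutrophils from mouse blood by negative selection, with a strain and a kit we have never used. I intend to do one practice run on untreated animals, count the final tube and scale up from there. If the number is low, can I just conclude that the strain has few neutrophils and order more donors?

That conclusion could mistake poor recovery for a low blood count, and cost you animals. The final tube reflects both what was in the blood and what survived selection, so measure both.

There is a particular risk to look for. In mice whose platelets carry human FcγRIIA, depleting platelets before bleeding can give two to three times the neutrophil yield. Platelet-bound neutrophils may be pulled out by the kit, though depletion might instead increase circulating neutrophils. The evidence is slim and apparently confined to that strain, so your mice, kit and anticoagulant may behave differently.

Keep the practice donors untreated. Stain samples from before and after selection for Ly6G and CD41, and take absolute counts. Ly6G-positive cells out divided by Ly6G-positive cells in gives recovery, and their CD41-positive share estimates how many carry platelets.

If you get enough cells, change nothing. Also stay with untreated donors if you need their platelets or want to study native aggregates. If recovery is poor and aggregates are rare in the starting blood, troubleshoot the kit and your handling.

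If aggregates are common and you remain short despite clean handling, pilot depletion under your animal protocol:

1. Inject anti-GPIbα intravenously several hours to a day before collection. About 2 µg/g is a customary first dose, though nobody has established the best regimen.
2. Include donors given an isotype antibody.
3. Watch for bleeding, and for shock or thrombosis if your strain expresses human FcγRIIA.
4. Check by CD41 staining that depletion exceeds 90%.
5. Compare yield per mL, activation and your intended assay, allowing for possibly more variable yields.

Testing EDTA or P-selectin blockade on half a sample costs less, if your assay tolerates it, but is unproven.

Hold the large order until you have these counts, and budget for depleted donors only if the pilot gives more cells with unchanged activation and assay results.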